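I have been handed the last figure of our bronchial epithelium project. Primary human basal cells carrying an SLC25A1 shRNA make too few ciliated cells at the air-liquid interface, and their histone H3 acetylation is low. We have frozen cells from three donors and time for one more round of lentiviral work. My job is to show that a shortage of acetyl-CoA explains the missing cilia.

Most people would overexpress ACSS2 and feed acetate. Here I should expect that to cost even more ciliated cells, although ACSS2 raises total acetyl-CoA. Acetate probably feeds a different pool from the one ACLY makes from citrate, though that remains an inference.

I will put citrate back instead. Basal cells barely express the uptake transporter SLC13A5, so I will introduce it, culture with and without added citrate, and confirm that intracellular citrate rises. I will judge by ciliated area at three weeks, expecting partial recovery only with transporter and citrate together.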